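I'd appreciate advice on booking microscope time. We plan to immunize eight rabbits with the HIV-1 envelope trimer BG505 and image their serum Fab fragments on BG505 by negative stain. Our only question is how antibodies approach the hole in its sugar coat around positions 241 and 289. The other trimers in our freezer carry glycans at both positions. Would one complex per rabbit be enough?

Imaging on the vaccine trimer alone is the standard approach, and its weakness is that a shared site can look untargeted when it is not. In rabbits immunized with the AMC011 trimer, for example, the related AMC009 trimer reveals responses on the relatively conserved gp41 subunit that AMC011 misses.

A second trimer can only help with a site that it also presents, however. Your target is an opening left by missing glycans, and your other trimers have those glycans in place. A blank map on one of them would tell you nothing about how antibodies approach the hole, while doubling your Fab consumption and imaging.

Prepare one BG505 complex for each rabbit. A workable starting recipe is 15 µg of trimer with 1 mg of Fab overnight, followed by size-exclusion chromatography. Stain and image the complex peak, classify the particles, and reconstruct the classes with a Fab at the hole. Then align the maps on the trimer to compare the directions of approach. Book time for eight samples, all on BG505.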